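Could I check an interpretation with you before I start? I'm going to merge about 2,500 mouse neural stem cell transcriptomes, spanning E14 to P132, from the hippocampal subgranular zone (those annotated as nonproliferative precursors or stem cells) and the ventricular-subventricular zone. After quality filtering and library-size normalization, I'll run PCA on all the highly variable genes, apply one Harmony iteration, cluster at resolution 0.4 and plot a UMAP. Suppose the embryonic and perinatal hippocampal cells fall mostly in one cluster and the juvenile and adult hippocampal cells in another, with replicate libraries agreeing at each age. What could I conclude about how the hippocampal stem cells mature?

If this picture proved wrong despite agreeing replicates, the cause would be something shared by every library of a given age. One candidate is the cell cycle. You are keeping all the variable genes, and young precursors divide more often, so mitotic transcripts could separate young from old cells reproducibly. To create your split, though, cycling cells would have to make up much of the young hippocampal group, and you have selected nonproliferative precursors and stem cells. A few misannotated cells would probably form a small separate group or join cycling ventricular-subventricular cells, without carrying most of an age group with them. Some young cells may be in G1 while adult cells are deeply quiescent, but that difference is part of the maturation you are studying. I wouldn't expect removing cycle genes to erase the split.

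The other candidate is the merge, since replicates cannot reveal a protocol difference that tracks age, and one Harmony iteration is a mild correction. This would matter if the cluster boundary coincided with a change in chemistry or dissociation, and the distinguishing genes mainly reflected depth or stress. Your metadata and marker lists will show that readily. Nothing you describe points to it, and the developmental change over this span is likely to be large enough to dominate. Stronger correction could itself remove real age differences.

You could therefore reasonably conclude that nonproliferative hippocampal precursors shift from a developmental transcriptional state to an adult-like one between the perinatal and juvenile ages sampled, and that this state broadly persists into adulthood. Being out of cycle early in life does not yet make a cell transcriptionally adult. Two clusters at resolution 0.4 do not establish an abrupt switch, direct lineage continuity or an absence of later change, but the genes separating them will tell you what the maturation involves.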